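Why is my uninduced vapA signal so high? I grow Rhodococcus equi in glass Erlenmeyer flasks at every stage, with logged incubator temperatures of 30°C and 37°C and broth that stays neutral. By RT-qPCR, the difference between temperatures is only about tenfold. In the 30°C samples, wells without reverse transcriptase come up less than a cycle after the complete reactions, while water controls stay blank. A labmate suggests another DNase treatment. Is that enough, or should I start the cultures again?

Follow your labmate's advice and treat the RNA you already have. A weak temperature contrast can come from growing the reference in plastic, which sometimes makes cells transcribe vapA at 30°C. You used glass at every stage, so that cause is absent and there is no reason to change vessels.

Your controls point to DNA carryover. When a reaction without reverse transcriptase trails the complete reaction by less than one cycle, DNA accounts for roughly half or more of the signal. That matters most in the cooler cultures, where true transcript is scarce, and it compresses the apparent induction.

Digest the samples from both temperatures with DNase, remove or inactivate the enzyme, and make fresh cDNA from equal amounts of RNA. Rerun vapA and your reference genes with the same controls. Check DNA removal with the vapA primers themselves, since the gene is on a plasmid. Aim for controls that are negative or at least five cycles later, then recalculate the normalized ratio. Some measurable transcript at 30°C is normal.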